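You induce a gene deletion in mouse testes, wait, and find that most remaining spermatocytes still have the protein. A failed deletion, you might say. But deficient cells can appear within days and then die, leaving those that escaped. A late sample reports the aftermath, and may hide the original effect.

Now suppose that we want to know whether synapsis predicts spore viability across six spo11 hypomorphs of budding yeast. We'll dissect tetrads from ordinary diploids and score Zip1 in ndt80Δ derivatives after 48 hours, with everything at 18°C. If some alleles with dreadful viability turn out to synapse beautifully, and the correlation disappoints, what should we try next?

Before dissecting more tetrads, ask what could have changed while we waited. Our two-day arrest is like the delay before collecting the testes, and it too can make a severe defect look mild. We might wrongly decide that synapsis has little to do with viability.

The route differs, though. Here the defective cells improve, probably because weak Spo11 keeps making breaks. Long ndt80 arrest gives some severe alleles synaptonemal complex in almost every nucleus and does little for others, which can scramble the order we wanted to correlate.

So take spreads from the same NDT80 strains that supply the tetrads. Run a time course, harvest each at peak prophase, and let Red1 staining identify the right stage. Score at least 100 positive nuclei, and if they're scarce, scan more spreads.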